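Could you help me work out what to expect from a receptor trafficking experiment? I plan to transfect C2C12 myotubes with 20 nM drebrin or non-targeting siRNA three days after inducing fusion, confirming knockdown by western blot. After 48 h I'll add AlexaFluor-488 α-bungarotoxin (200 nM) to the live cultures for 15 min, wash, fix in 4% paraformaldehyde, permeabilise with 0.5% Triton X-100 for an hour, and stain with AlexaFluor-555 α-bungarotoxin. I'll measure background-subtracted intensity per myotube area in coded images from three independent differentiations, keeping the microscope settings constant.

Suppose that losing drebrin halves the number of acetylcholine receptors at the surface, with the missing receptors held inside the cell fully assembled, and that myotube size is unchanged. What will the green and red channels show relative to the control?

The key is that 200 nM toxin for 15 min should essentially saturate surface receptors, almost irreversibly, leaving red to label the internal pool. Could green toxin stick or enter without binding receptors? It doesn't cross intact membranes, and nonspecific binding and fluid uptake over 15 min, followed by washing, are too small beside receptor binding to obscure a halving.

Expect green to fall to about 50% of control and intracellular red to rise, since assembled receptors bind toxin. The fold increase depends on the starting internal pool. For illustration, a surface-to-internal split of 80:20 would become 40:60, roughly tripling red while green halves.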